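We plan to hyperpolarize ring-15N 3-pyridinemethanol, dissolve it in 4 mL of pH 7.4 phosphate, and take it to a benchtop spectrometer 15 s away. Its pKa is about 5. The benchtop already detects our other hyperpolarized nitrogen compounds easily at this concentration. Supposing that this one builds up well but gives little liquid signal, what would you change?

I wouldn't blame benchtop sensitivity, given how easily you see the other compounds.

You are taking a protonatable labelled atom through weak fields. Such sites can relax quickly even when almost entirely unprotonated, perhaps because protons keep coming and going. Your pyridine nitrogen might do so, making a promising probe look useless.

My reason for suspecting this is ring-15N nicotinamide. It can disappear during neutral transfer, yet survive in ordinary water at pH 12–13 with no protective additive or transfer magnet. Its lifetime improves many units above its pKa. D2O offers no rescue, and can lower T1 and polarization in base. Even that evidence is mixed across labs, so your molecule needs its own test.

Compare pH 7.4, 9, 11 and 13 in ordinary water, with identical carrying times. Start the top condition from 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH. Measure the pH after dissolution, and detect without neutralizing. If my suspicion is right, arriving signal should rise with pH, and you should work wherever it is greatest.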